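Dear colleague,

A kinase inhibitor is meant to tell you whether an effect needs catalysis. But one that blocks S6K1 also drives up phosphorylation of the kinase itself. When tubulin acetylation then falls, the reason may be a shortage of the unphosphorylated protein, and the drug alone can't tell you.

Mutations can be just as blunt. Replace a catalytic aspartate in a certain membrane protease, and its partner protein stops accumulating. Cleavage seems responsible, although the partner really depends on protective binding, which needs the same residue. Each tool makes two changes while its user counts one. That brings me to your plan.

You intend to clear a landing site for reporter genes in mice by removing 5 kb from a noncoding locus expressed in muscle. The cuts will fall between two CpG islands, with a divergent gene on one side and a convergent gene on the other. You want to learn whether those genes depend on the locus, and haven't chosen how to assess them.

You too would be judging one role by destroying something that may support several, which tends to make that role look necessary. Regulation is your catalysis, and ending transcripts is your protective binding. If RNA from a spared island overran the gap and disturbed a neighbour, you might abandon the site as regulatory when it perhaps only needed a terminator.

Removing DNA can leave promoters, including unannotated ones, without their stop signals on either strand, and the lengthened RNAs can enter even your divergent gene. Please sequence stranded muscle libraries from both genotypes, and inspect coverage continuously through both neighbours. Follow every transcript that retains its start but loses its end. If one reaches a neighbour, confirm it with long reads and add a terminator on that strand, which should normalise the neighbour if readthrough is responsible.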